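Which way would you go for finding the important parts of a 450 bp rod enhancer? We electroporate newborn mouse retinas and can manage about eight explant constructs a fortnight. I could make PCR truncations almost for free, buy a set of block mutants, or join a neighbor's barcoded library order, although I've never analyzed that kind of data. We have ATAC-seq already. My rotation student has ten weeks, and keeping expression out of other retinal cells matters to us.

I'd buy the block mutants. They preserve spacing, and testing each separately shows which cells express it. Ten weeks allows about three rounds after synthesis and analysis.

- Order about twelve 35 to 40 bp substitutions now, covering the full 450 bp and using ATAC-seq, conservation and CRX and NRL motifs to place the boundaries. Check that the replacements create no new sites.
- Test six per fortnight alongside the intact enhancer and basal promoter, co-electroporating a ubiquitous second color. Aim for three retinas each, harvested at about eight days.
- Use the third round to confirm hits and test single motif mutants or a shortened enhancer, made by PCR.

Section the explants and score expression outside the outer nuclear layer, since brightness alone can hide lost specificity. Newborn electroporation reaches rods, bipolar cells, Müller glia and some amacrine cells, but largely misses cones, horizontal cells and ganglion cells. Excluding those needs embryonic electroporation or AAV later.

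While the order is being made, your student can learn the prep on a few PCR truncations, which would be the better main approach if you only needed a shorter element. Keep the end blocks in your mutant set even if a truncation still labels rods, especially if it is dimmer or less specific. A trimmed core may be regulated differently, so it can work alone yet be silent between substituted flanks. If the two tests disagree, try a second replacement sequence in round three.

The library suits a later base-by-base map, but bulk barcode counts won't tell you which cells are expressing.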